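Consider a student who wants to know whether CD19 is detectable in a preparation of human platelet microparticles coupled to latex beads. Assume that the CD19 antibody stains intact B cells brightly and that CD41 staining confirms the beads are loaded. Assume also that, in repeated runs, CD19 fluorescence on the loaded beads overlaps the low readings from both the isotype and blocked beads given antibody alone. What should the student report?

Start with what contributes to a bead's fluorescence. Write the reading as F = B + S + N, where B is the background of beads and reagent, S is antibody bound to its antigen, and N is any additional, nonspecific signal that comes with the particle preparation.

Antibody-only beads estimate B, which leaves F − B = S + N.

When this difference is positive, it does not reveal which term is responsible. An isotype does not reliably estimate N, since particles from cells lacking an antigen can still stain above it. A positive claim therefore needs the same antibody on identically processed particles from at least two antigen-negative cell types, with the test sample exceeding them all.

Here, however, F − B is indistinguishable from zero. Neither S nor N can be negative, so both lie below what the assay can resolve. There is no excess signal for additional negative particles to expose as false. The B-cell staining shows that the antibody works, and CD41 shows that particles reached the beads.

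The student should take the ordinary reading and report that CD19 was not detected.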